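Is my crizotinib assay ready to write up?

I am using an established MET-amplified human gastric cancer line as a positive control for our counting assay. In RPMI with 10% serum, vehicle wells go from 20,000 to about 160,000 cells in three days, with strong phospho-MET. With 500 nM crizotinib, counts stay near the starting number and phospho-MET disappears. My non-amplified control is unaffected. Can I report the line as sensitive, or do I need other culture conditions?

Compare drug with vehicle in the medium you already use, and report the line as sensitive. Doublings are log2(final count/starting count), so your controls managed three and your treated cells roughly none.

Extra conditions become necessary when amplified cells still rely on MET's ligand, hepatocyte growth factor (HGF). That can happen in cultures freshly separated from tumor stroma. They may scarcely divide in ordinary medium, which conceals an inhibitor's effect, so one supplies HGF from the outset and tests the drug with and without it.

Your vehicle wells expand eightfold with active MET and no supplement. Whether that signaling is constitutive or autocrine, the cells are not short of ligand. Adding HGF is unnecessary and might even make your positive control less sensitive. The loss of phospho-MET and the unaffected control line support your reading, so present them with the counts and the variation across independent repeats.

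Reports on HGF dependence are few and mixed, so check vehicle growth afresh whenever you bring in another line.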